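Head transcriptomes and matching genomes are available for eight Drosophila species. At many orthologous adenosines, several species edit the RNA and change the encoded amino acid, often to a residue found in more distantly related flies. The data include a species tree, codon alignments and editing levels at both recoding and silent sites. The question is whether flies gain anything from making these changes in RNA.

An editable A can persist because two protein variants are useful, or because editing patches a harmful G-to-A change. Both histories favour previously tolerated residues, so discarding restorative sites cannot separate them. Their futures differ, however: a patch should become genomic G at least at the neutral rate.

Suppose, then, that every site simply prefers A or G. For one ancestor-to-descendant path, infer editing from two other species, at least one descended from that ancestor. Count nonsynonymous and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw).

If weak sites prefer A, and stronger unwanted editing is purged at least as efficiently, at most NA = S × Nw/Sw strong sites prefer A. The remainder must prefer G. With background nonsynonymous and synonymous A-to-G rates RN and RS, substitutions should total at least NA × RN + (N − NA) × RS.

Simulate rate and count uncertainty. A significant shortfall supports adaptation collectively. Cephalopod findings conflict and do not establish this for flies, so vary the species set and ancestral editing rule separately.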